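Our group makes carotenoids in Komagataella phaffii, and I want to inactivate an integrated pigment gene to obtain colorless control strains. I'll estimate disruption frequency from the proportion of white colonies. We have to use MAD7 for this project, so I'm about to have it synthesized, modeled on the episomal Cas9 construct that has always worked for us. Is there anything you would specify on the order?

Copying a Cas9 design normally means human codons plus an SV40 nuclear localization signal, which leaves MAD7 almost ineffective in this yeast. Specify the host's Set7 signal instead, in frame after full-length MAD7 and before the stop codon. Choose the gene with it, because human optimizations vary severalfold in editing even with Set7. Request an exact sequence validated with that signal, without reoptimization, or compare several. Evidence across targets is limited, so try several guides, score 40–70 random colonies for each, and sequence some white ones.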